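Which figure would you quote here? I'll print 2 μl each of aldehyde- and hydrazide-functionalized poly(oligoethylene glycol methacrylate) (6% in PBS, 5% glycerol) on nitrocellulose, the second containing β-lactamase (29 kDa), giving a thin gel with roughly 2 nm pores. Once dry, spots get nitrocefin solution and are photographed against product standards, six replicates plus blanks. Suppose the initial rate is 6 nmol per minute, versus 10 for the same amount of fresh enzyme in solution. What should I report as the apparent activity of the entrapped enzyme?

The measured ratio is 6 divided by 10, or 60%. If that figure were wrong despite clean blanks and good standards, the likeliest hidden step would be enzyme escaping into the nitrocefin solution, since free and entrapped enzyme make the same colour. To matter, a sizeable share would have to escape during the initial-rate window. A 29 kDa globular protein is roughly 4 nm across, about twice the pore size, and its lysines can also attach to the aldehyde polymer. Substantial leakage is therefore unlikely, and assaying a rinse would confirm this.

Slow nitrocefin diffusion could also lower the rate without any enzyme being damaged. The substrate is small and the gel thin, but β-lactamase is fast, so transport may explain part of the shortfall. This would undermine a claim that 40% of the enzyme had been inactivated. It does not undermine an apparent activity, which by definition includes transport, drying and confinement effects.

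The figure to report is an apparent activity of 6 nmol per minute, or 60% of the same amount of fresh enzyme in solution, with the nitrocefin concentration and temperature stated.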